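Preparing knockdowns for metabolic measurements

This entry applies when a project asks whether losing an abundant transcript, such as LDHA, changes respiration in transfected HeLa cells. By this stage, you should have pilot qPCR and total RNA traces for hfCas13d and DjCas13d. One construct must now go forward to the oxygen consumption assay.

Most people first discard whichever enzyme fragments 28S rRNA. Do not, because DjCas13d can spare rRNA while disturbing enough genes to confound respiration.

1. Coexpress untargeted mCherry from identical backbones, because its loss reveals bystander cleavage.
2. Transfect targeting and non-targeting guides in triplicate, giving each enzyme its own baseline.
3. After 48 hours, divide targeting by non-targeting fluorescence, both background-subtracted, to isolate guide-dependent loss.
4. Advance the enzyme nearest one at comparable knockdown, since inactivity also looks clean.
5. Confirm critical choices by RNA-seq, because validation covers only overexpressed targets.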